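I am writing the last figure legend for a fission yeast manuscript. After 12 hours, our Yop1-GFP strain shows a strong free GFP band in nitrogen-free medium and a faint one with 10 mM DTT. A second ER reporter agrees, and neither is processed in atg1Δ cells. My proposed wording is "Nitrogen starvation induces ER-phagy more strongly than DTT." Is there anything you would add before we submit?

That sentence could state the order backwards. DTT can hinder proteolysis inside the vacuole, so a faint band may conceal substantial ER delivery. Both reporters need the same proteases, and atg1Δ shows only that the processing requires autophagy. For now, write that starvation produces more reporter cleavage.

To claim stronger induction, trap the cargo before degradation. Prepare untreated, starved and DTT-treated fsc1Δ cells, which are defective in autophagosome–vacuole fusion, at your existing dose and time. Use 1% glutaraldehyde and 4% potassium permanganate to fix them for electron microscopy. In thin sections of over 50 cells per group, all chosen alike, determine how many autophagosomes per cell enclose a ring of membrane.

Support this by imaging your reporter strain with Cpy1-mCherry. Calculate the fraction of background-corrected GFP lying within vacuoles, and subtract the untreated fraction. Acknowledge that pH affects this unvalidated measure.

If capture and delivery both favor starvation, keep your sentence and specify the conditions. If they favor DTT, reverse it. Support for such reversals is limited, so let your own images decide.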